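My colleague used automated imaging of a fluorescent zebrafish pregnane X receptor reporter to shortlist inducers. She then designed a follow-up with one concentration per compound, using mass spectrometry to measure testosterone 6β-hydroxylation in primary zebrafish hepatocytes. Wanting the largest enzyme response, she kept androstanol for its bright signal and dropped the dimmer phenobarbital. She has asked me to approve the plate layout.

The shortlist favors a steroid on evidence from reporter cells alone. Whatever the detector, reporters indicate useful doses more reliably than the size of hepatocyte responses, possibly because hepatocytes remove steroids faster. Phenobarbital may deliver around double androstanol's activity, although zebrafish have no constitutive androstane receptor.

Restore it, and replace the single doses with series spanning the concentrations that activated the reporter, including phenobarbital up to 3 mM. Support for this reversal is slim, so choose by the enzyme plateaus measured in viable cells after 48 hours.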